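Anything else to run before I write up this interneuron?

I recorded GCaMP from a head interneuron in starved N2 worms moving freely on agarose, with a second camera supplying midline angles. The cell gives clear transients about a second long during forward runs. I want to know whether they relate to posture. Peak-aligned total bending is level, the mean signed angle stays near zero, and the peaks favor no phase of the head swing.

Best answer: All three tests can miss a trade between undulation and turning. It can cancel in the total and need not have a preferred side or phase.

Take the first two principal components of your pooled postures, the eigenworms e₁ and e₂. For each angle vector θ, calculate u = (θ·e₁)e₁ + (θ·e₂)e₂. Undulation amplitude is Σ|uᵢ|, and turning amplitude is Σ|θᵢ − uᵢ|. Exclude reversals and pauses, then average each amplitude around your calcium peaks, comparing windows of one to two seconds. Check against time-shifted traces before deciding whether anything changes.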